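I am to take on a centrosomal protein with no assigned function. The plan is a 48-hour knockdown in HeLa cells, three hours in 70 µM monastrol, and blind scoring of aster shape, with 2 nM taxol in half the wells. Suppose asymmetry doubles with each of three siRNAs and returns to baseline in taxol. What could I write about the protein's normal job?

My first thought is "it holds growth back", but that reasons backwards from an appearance to one particular cause. Such reasoning fails whenever the contrary cause can leave the same appearance, however reproducible it is.

Here the contrary cause would be losing a protein that helps microtubules assemble, and that can indeed give asymmetric asters which taxol rescues. Why is not understood. Three siRNAs would only support specificity, so I could have the right protein and the opposite function. Other groups' results are mixed, which means I need to check this one.

I could write "involved in spindle microtubule dynamics, direction undetermined". To go further, I'll chill cells for an hour, rewarm them and follow prometaphase spindle volume, including time zero. I'll also test whether purified protein promotes or inhibits polymerisation, and whether up to 5 µM protects polymer made from 12 µM tubulin against 30 minutes of cold. Slower regrowth after knockdown, with more polymer in vitro, would justify "supports assembly". Plus-end speed stays out of my draft until I have tracked mitotic EB3 comets.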